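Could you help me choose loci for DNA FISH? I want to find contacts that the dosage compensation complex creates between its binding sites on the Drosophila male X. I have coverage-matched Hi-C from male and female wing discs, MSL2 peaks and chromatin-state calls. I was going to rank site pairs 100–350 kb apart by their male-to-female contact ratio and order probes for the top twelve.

Fix the background before ordering. The male X has no pairing partner, and an unpaired fibre probably bends more easily, making relatively more distant contacts even with unchanged chromatin. Your ratio could therefore favour widely spaced pairs that owe nothing to the complex, despite matched coverage.

First, balance each chromosome separately, dropping the first two diagonals. Calculate median contact by distance for each sex's X and fit the log-log slope over 50–375 kb.

Next, simulate the X as a polymer with tethered homologs, then rerun it with separated, untethered copies and identical states. The ratio of those curves estimates the gain from unpairing at each distance. Female reads phased to one homolog cannot supply this, because that chromosome folded while paired.

Then divide each candidate contact by its own sex's X background at the same distance and chromatin state. Rank the male-to-female ratios of these enrichments, keeping reproducible pairs that exceed the equivalent simulated ratio.

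Only one model supports this baseline, and it explains individual strong contacts incompletely, so include equally spaced, unbound probe pairs.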